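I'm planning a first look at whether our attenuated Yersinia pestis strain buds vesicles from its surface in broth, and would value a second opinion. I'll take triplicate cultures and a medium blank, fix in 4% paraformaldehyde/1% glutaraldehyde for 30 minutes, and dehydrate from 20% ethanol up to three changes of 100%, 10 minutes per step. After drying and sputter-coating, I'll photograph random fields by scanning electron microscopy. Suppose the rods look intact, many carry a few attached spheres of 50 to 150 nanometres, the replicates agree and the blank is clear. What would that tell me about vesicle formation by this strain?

The main alternative to consider is that preparation created the spheres, since a medium blank cannot reveal artefacts that require cells. Aldehyde fixation can cause membrane blebbing, particularly in animal cells exposed to formaldehyde alone. Your mixture, however, contains fast-crosslinking glutaraldehyde, and the bacterial outer membrane is anchored to peptidoglycan. To overturn the reading, fixation or drying would have to generate most of the spheres while leaving the rods undamaged. That is possible, but with graded dehydration I would consider it less likely than ordinary vesiculation, which is normal for Gram-negative bacteria and produces structures of this size.

Broth particles or fixative precipitates could also settle on the cells, but the clear blank argues against them, and sputter-coating grain is much smaller than 50 nanometres.

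I would take your result as good preliminary evidence that this strain buds outer membrane vesicles under these growth conditions, and describe them as surface-associated, vesicle-like structures. The images would not establish their composition or how many are released, because free vesicles are largely lost during processing. To confirm release, examine unfixed, cell-free supernatant by transmission electron microscopy under your usual containment, ideally alongside a blot for an outer membrane marker.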